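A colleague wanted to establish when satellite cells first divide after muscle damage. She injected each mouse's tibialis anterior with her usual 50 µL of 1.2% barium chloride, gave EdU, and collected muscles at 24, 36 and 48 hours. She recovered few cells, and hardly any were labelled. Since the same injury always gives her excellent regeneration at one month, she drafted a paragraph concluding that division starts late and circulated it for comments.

The injection itself may have produced that late start. A 50 µL dose destroys most satellite cells within 18 hours and postpones division among those left. These effects fade, so good regeneration cannot vouch for early timing. She should repeat the series with 10 µL of 1.2% barium chloride, expecting to lose about half the cells even then. Beside each EdU percentage, she should report the count per injured muscle divided by the count per uninjured muscle. Because 10 µL is not an established optimum, she should first check survival and injury coverage on Pax7-stained sections.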